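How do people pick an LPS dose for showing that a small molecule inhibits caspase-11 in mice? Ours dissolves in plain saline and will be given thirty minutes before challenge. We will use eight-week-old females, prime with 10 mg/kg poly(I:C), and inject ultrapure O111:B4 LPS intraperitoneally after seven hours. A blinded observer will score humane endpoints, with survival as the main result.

**Best answer:** Solvent effects on inflammation are the usual complaint about such experiments, but a saline vehicle removes that concern.

The harder issue is that you want a molecular conclusion from a whole-animal event. Anything on which that event depends is a place where a drug could stop it, so the test is only as specific as the list of requirements is short.

With moderate LPS, that list can include TLR4 alongside caspase-11. Choose a dose because most *Casp11*−/− mice survive it, typically around 10 mg/kg, and a pure TLR4 antagonist may give you a convincing false positive.

Let *Tlr4*−/− mice set the dose. Although poly(I:C) supplies caspase-11 without the receptor, only a sufficiently large challenge makes the receptor dispensable for death. Try a few doses around 25 mg/kg in PBS in primed wild-type mice and both knockouts. The evidence for that number is thin, so use your own colony and lot. Select the lowest at which *Tlr4*−/− mice reliably succumb, observing beyond two days, and verify that *Casp11*−/− mice still have an advantage. About one survivor in four is a realistic expectation for them, so power the experiment accordingly. Finally, run drug against vehicle in *Tlr4*−/− as well as wild-type mice, since blocking TLR4 can still postpone death at the higher dose.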